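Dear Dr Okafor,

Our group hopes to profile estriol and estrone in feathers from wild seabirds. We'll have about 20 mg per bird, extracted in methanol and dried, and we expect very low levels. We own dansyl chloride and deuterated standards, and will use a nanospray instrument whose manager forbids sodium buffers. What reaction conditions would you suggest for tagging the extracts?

Dear Lena,

You need to replace one component of a working reaction, with almost no signal to spare. Reputation is a weak guide to such replacements, since an additive that serves one reaction can leave another well short. An internal standard will correct the arithmetic, but it can't bring back product that never formed.

Most chemists would hand you DMAP, and I suspect that you would then lose the birds with the lowest levels, biasing the measurable values upward. My grounds come from estradiol. Although DMAP promotes its reaction with an activated aryl fluoride, it manages only about 70% of the carbonate yield with dansyl chloride, and 40% with pyridine-3-sulfonyl chloride. The reason is unsettled.

Quinuclidine matches the buffer in both of those sulfonylations, so try it first. Dissolve the free base in acetonitrile, add it with the dansyl chloride in an amount that covers the HCl released, and heat at 60 °C for 15 minutes. As your analytes differ, test each in spiked feather extract against carbonate, desalting both preparations identically. Use raw peak areas, and aim for parity.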